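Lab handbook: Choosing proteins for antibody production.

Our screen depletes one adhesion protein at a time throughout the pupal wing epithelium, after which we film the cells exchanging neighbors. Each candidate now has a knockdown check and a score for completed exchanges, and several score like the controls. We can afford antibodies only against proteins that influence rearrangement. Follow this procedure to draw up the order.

1. Keep normal-looking candidates for now, because depletion everywhere can preserve the balance between competing junctions.
2. Express the same RNAi in small, marked clones to make neighbors differ.
3. Classify clusters by whether depleted cells lose contact, gain contact, or surround the group, and whether one or both are depleted. Pooling dilutes effects.
4. Compare each class's defective fraction with undepleted clusters in that wing and fully depleted clusters, to isolate the effect of mixing.
5. Shortlist proteins with defects in any class. Drop candidates only when well-sampled classes all look normal.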